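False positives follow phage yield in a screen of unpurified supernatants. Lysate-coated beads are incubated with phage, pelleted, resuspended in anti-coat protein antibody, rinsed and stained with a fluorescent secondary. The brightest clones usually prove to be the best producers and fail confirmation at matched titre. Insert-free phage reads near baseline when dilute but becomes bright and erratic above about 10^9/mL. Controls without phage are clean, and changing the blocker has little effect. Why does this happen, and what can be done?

The likeliest cause is phage sticking nonspecifically to the beads at high titre. Each virion carries thousands of major coat protein copies, so even a few stain brightly once pelleting has removed the free phage competing for antibody.

Try adding anti-coat antibody at about 1 µg/mL directly to the bead and phage mixture. Shake for an hour, then pellet, wash once in PBS and add secondary. This can keep background low up to about 10^10/mL, probably because free phage absorb excess antibody. Clear the supernatants thoroughly first, since debris also carries phage into the pellet.

The benefit may depend on your beads and antibody concentration, so also try three washes in PBS with 0.05% Tween 20 before antibody, moving to a fresh plate on the last. Titrate insert-free phage from 10^8 to 10^12/mL both ways, on lysate-coated and blocker-only beads, and choose the flattest, least variable background. Include a known binder if possible, since competition could dim true positives. If background persists, signal confined to lysate beads calls for less lysate or 300 to 500 mM salt in the washes, while signal on both suggests trying another bead surface.

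Then rescreen at two dilutions, such as 1:10 and 1:100, within the range where insert-free phage stays clean. Rank clones by their ratio of lysate to control bead signal, and confirm at matched titre. Include the moderate clones from the first screen, because good binders that produce poorly may be among them.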